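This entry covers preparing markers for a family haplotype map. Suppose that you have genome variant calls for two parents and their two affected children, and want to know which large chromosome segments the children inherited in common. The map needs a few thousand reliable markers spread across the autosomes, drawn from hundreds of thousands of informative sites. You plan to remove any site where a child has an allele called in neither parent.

1. Consider whether any single site is indispensable. In a compound-heterozygote search, one missed parental call can eliminate the causal gene, so selection starts from the siblings' shared variants. Here, neighboring markers carry the same inheritance information, and losing a few real ones changes nothing.
2. Remove sites where a child's allele is called in neither parent, because inconsistent genotypes can confuse phasing. There is no need to review their reads.
3. Choose a few thousand well-spaced, high-quality markers from the remainder, so that every autosome is covered, and build the map.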